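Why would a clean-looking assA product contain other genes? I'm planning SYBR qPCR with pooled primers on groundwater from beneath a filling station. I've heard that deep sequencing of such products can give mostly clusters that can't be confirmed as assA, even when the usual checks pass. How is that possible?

People usually trust a band and a Sanger read, but gels merge similar lengths and Sanger reads hide individually rare sequences. SYBR counts them all. The unrelated matches probably come from non-specific priming, during either qPCR or reamplification for sequencing.

Many clusters may represent few molecules, though. Clone your original product from a high-count and a background well, and identify about 20 clones from each. Keep the count if most are assA and there are no extra bands. Otherwise, report apparent copies that may be inflated, and don't call them conservative.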